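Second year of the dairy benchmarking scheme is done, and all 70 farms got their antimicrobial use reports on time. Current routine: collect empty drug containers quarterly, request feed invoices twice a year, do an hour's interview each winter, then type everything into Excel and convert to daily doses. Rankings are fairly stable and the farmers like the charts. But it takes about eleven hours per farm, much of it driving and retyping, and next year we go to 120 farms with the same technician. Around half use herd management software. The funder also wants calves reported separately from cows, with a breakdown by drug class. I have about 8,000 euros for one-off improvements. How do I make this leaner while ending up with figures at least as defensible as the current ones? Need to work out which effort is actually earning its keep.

I would make veterinary sales records the main source and keep container collection as an audit. Your current 770 hours allow about 6.4 per farm at 120 farms, so aim for five.

1. Test what earns its keep. Recalculate existing results without each source in turn, and compare last year's veterinary sales with the bins on about 20 farms. Check totals by class and who changes benchmark band.

2. Get consent for direct exports from vets, pharmacies and mills. Include feed prescriptions and any premixes vets sell directly, which feed invoices and interviews can both miss. Request feed invoices only where prescriptions or the farmer indicate medicated feed or milk replacer.

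3. Spend roughly 5,000 euros on scripted imports, validation and reports, with one product table holding class and daily dose. Allow 1,500 for forms and piloting, and reserve 1,500 for fixes.

4. Ask vets to mark calf or cow at dispensing, since sales alone cannot split shared products. Otherwise use herd software exports or a simple treatment log. Give each group its own denominator and standard weight, and show unallocated amounts.

5. Replace the interview with a prefilled form and a 15 minute call. Ask specifically about outbreak treatments added to feed or milk.

6. Keep bins on a rotating random sample of 15 to 20 farms, plus those with poor records.

Run both methods together on the audit farms so that a method change is not mistaken for a trend. If practices cannot export, have farmers photograph invoices. Build imports for only the commonest one or two herd packages.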